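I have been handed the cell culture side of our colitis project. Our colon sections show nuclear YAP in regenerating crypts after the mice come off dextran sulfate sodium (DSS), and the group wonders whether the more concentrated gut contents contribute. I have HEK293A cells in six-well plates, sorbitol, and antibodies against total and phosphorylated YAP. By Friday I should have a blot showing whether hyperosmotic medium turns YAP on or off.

My first thought is the usual 0.4 M sorbitol, but what does the colon actually experience? Early in DSS recovery its contents gain roughly 100 mOsm/kg, which is only 0.1 M sorbitol. That decides the sign of my answer. At 0.2 M or more, LATS raises inhibitory YAP phosphorylation, whereas around 0.1 M phosphorylation falls and target genes rise. I would have modeled the wrong response.

So I will make 1 M sorbitol in medium, add 222 µL to each 2 mL well, and lyse at 20 minutes. Controls get 222 µL of plain medium. I will look for lower phospho-S127 and phospho-S381 over total YAP, and for more CTGF and CYR61 RNA in parallel wells. If the change is faint, I must resist doubling the dose.

Labs have had mixed results, so I need to check the reversal here with 0, 0.05, 0.1, 0.2 and 0.4 M at one density and time. If the drop appears, OXSR1 knockout should remove it, while NLK knockdown should spare it.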